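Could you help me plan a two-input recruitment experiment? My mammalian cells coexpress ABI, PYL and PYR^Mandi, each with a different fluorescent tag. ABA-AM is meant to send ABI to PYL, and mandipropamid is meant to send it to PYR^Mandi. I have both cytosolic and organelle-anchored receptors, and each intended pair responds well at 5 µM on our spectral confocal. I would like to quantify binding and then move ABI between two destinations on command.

Settle the ABA-AM dose first. Although PYR^Mandi is described as insensitive to ABA, it was engineered from an ABA receptor, and 5 µM ABA-AM makes it bind ABI weakly even with PYL competing. Mandipropamid does not detectably activate PYL. Checking only the intended pairs misses this one-way leak.

1. Coexpress the three cytosolic proteins and select cells whose three intensities lie within threefold of each other.
2. Apply each ligand separately at 5 µM. Measure both receptor–ABI pairs by raster spectral image correlation spectroscopy, which detects proteins moving together.
3. For each pair, calculate the relative cross-correlation R = max(Gij/Gi, Gij/Gj). Here Gij is the cross-correlation amplitude, and Gi and Gj are the autocorrelation amplitudes.
4. Fit a diffusion model to each cross-correlation. Weak binding still gives meaningful parameters. Assign zero when noise prevents meaningful convergence.
5. Measure unlinked fluorophores and tandem fusions that day, and calculate efficiency as (R − R_unlinked)/(R_tandem − R_unlinked).
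6. Titrate ABA-AM downward while following both pairs. Around 200 nM, expect off-target binding below 10%, with recruitment to PYL within about ten minutes. Choose a dose that leaves enough intended binding, bearing in mind that ABA-AM may give only about half as much as mandipropamid at the same submicromolar concentration.
7. Confirm that dose with the anchored receptors by measuring ABI colocalization with each structure before and after treatment.
8. To switch destinations, apply 200 nM ABA-AM, release ABI with 20 µM of the antagonist PANMe, and then add 200 nM mandipropamid.

These doses rest on limited evidence from COS-7 cells, so let your own titration override them. The likely cause is residual ABA affinity in the mutated pocket, although that explanation is untested.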